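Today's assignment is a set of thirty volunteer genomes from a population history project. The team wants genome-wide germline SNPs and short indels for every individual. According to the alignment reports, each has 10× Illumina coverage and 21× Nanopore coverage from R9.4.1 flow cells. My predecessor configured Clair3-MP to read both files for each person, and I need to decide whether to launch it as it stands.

Checking the Illumina depth comes first, because it tells me whether there is a strong short-read callset to spoil. Trouble arises when Illumina is already adequate, say 20× or 30×, and a thin layer of noisy Nanopore reads is added. Their disagreements in homopolymers and tandem repeats then unsettle indels that would have been called correctly.

Our Illumina depth is only 10×, well under the rough dividing line of 15×. Many heterozygous sites will have just a couple of short reads carrying the alternative allele, and some will have none. The long reads supply evidence that we actually lack. Even 10× of them should help, and we have twice that. Dropping them would only cost us true variants.

I will launch the pipeline unchanged, with both inputs. Not every group sees the same pattern, so I will look at our usual control, a truth sample outside the training set reduced to matching depths. For SNPs and for indels, I expect (1 − joint F1)/(1 − better single-platform F1) to come out below one.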